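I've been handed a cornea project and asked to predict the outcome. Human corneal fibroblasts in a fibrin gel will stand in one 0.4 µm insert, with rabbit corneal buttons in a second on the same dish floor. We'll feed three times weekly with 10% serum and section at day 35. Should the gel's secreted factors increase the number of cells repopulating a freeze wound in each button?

The endpoint is the appearance of new cells, and a second supply of very similar, mobile cells will be sitting nearby for over a month. In any such arrangement, a count reveals how many cells are present without revealing where they came from. If fibroblasts leave the gel and settle on the wound, I'll overestimate the cornea's own repair and give secreted factors the credit.

So a higher count wouldn't surprise me, but it would have two possible explanations. With collagen-based skin models, fibroblasts can appear inside a separate 0.4 µm standing insert after some three weeks and wrap its contents in cells and matrix. That rests on limited microscopy, the route hasn't been established, and other groups get mixed results. For corneal cells in fibrin, it is only a suspicion that I need to test.

Shape won't help, but species should. I'll inspect the floor and insert walls each week, fix spare dishes at days 14 and 21, and image the buttons before moving them. Then I'll stain wound sections for human nuclei, with the gel as a positive control and unexposed buttons as a negative. I'll record the proportion of dishes with human cells on the recipient, and calculate the effect with and without them. Only where separation holds will I describe extra cells as rabbit repair stimulated without contact.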